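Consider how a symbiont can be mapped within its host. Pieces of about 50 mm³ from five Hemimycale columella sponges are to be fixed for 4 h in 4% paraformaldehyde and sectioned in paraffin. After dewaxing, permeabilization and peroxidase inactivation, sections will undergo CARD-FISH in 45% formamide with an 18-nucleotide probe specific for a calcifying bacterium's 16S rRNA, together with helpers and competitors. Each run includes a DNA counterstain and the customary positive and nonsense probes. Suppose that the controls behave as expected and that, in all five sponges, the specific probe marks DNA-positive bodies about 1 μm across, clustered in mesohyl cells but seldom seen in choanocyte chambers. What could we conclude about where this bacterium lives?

From the bacterium's position, the first disturbance comes when the sponge is cut. Pumping falters, and the interior of the piece stays alive briefly while fixative diffuses inward. Host cells could conceivably move or engulf bacteria during that interval. However, a 50 mm³ piece is less than 4 mm across if roughly cubic, and the tissue is porous, so four hours is a reasonable fixation. With prompt immersion, there is little opportunity to gather a dispersed population into dense intracellular clusters in all five animals.

Once fixed, the bacterium passes through alcohol, solvent, hot wax and washes. A cell lying loose in a water channel could be lost, whereas one attached to or inside a choanocyte is cross-linked in place much like one in the mesohyl. Washing could thus remove some bacteria in transit, but would hardly erase a resident population from intact chambers.

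Finally, a bulky peroxidase-labelled probe must reach its ribosomes, possibly through a calcareous coat. Heavily mineralized individuals might stay dark, which would matter for an absolute count. To reverse the map, though, there would have to be a large, selectively inaccessible population in the chambers, despite sectioning and permeabilization that work in the neighbouring mesohyl. Nothing described suggests this. Nor is the mineral likely to be producing the signal itself, since its fluorescence or nonspecific binding of reagents would also appear with the nonsense probe, and the marked bodies contain DNA and are of bacterial size.

The supported conclusion is that, in the sampled tissue of these five sponges, the bacterium lives mainly in clusters within mesohyl cells and is scarce in choanocyte chambers. This fits an intracellular symbiont much better than recently filtered food. The map does not by itself establish whether the host benefits or how the bacterium is transmitted.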